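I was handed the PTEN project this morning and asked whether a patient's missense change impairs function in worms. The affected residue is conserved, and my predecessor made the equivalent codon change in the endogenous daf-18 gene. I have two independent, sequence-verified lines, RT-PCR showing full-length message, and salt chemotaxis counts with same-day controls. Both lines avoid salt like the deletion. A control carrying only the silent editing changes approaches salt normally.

My first question is whether the way these strains were built could explain their behavior. That worry arises when a human cDNA replaces the worm reading frame between the native promoter and 3′ UTR. Even normal PTEN can then be transcribed and still look null, perhaps for lack of protein.

Here there is no cDNA replacement. These animals have their own gene, with its introns and regulatory sequences, and one amino acid is altered. The silent control also shows that the accompanying edits are tolerated. I have no reason to rebuild anything, so I can analyze these as ordinary point mutants.

For every plate, I will subtract the control zone count from the salt zone count and divide by their sum. I will compare each line with the silent control, wild type and deletion, using plates as replicates. If both deficits clearly exceed the scatter, I will report that the substitution impairs DAF-18 function in salt chemotaxis. That supports a damaging effect in PTEN, although I have not tested the human protein itself.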